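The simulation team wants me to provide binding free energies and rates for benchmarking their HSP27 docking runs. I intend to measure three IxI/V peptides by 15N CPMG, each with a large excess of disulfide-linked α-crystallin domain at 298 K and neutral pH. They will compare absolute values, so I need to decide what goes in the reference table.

On this domain, a convincing equal-R2 fit yields accurate shift differences but overstates Kd about tenfold, which would misplace my benchmark by roughly 1.4 kcal/mol. Each peptide therefore needs an HSQC titration to around 95% saturation. Wherever the affinities disagree and peaks fail to recover, I'll confirm concentrations, lock the bound population to the value the titration predicts, and free the bound R2. Whether that makes the rates truer remains open. I'll tabulate free energies from titration and mark the rates as model-dependent.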